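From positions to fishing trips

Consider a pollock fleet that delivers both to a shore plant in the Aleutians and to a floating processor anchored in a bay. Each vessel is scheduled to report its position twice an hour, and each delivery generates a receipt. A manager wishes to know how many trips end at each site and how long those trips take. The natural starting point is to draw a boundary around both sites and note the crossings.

A crossing rule sees only the calls that leave records. In North Pacific pollock data, some one in eight trips can lack an in-port record at one end, with interrupted transmission thought to be the main reason. Overlooking a call removes a trip from the count and adds its time to another.

Begin with a zone for each site, 10 nautical miles in radius if vessels approach only to deliver, and smaller near fishing or through traffic. The essential step is then to infer unseen calls. A vessel that nears the bay, falls silent for hours and reappears outbound is a candidate, judged by distance, speed and gap thresholds tuned to that site.

Next, obtain missing destinations from receipts, checking dates and feasible speeds. Extend trips to the dock linearly within small zones, or by mean gap-free transit time, per site and direction, within large ones.

Although untested against crossings alone, this procedure generally reproduces observers' durations across the fleet. Update the processor's zone whenever it moves, and tabulate trips only after the hidden calls are inserted.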